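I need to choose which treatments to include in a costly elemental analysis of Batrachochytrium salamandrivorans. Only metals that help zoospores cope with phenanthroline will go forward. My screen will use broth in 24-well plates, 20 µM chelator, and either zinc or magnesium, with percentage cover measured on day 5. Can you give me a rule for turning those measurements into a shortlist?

A shortlist based on day 5 could discard both metals wrongly. Under these conditions neither gives detectable rescue during exposure, yet cultures given either partly recover after four days in plain medium and outgrow those given chelator alone. This is known from one strain, so let the screen check yours.

1. Prepare solvent-only, metal-only, chelator-only and combined wells from several independent harvests. Include 100 µM ZnCl₂ or 20 mM MgCl₂ from the start. More zinc precipitates or impairs growth, and you shouldn't count on calcium as a substitute.
2. Test 4, 20 and 100 µM phenanthroline. Expect unaided recovery from the lowest dose and none by day 9 from the highest, even with metal. Only the middle one reveals the benefit. Keep the five-day exposure, since after just 24 hours spores resume development unaided even from 25–50 µM.
3. Image on day 5. Then change every well identically to 1 mL of plain medium, even where nothing has grown. Image again to confirm that spores remain.
4. Image on day 9 with unchanged settings, checking that new cover is developing sporangia and not precipitate. This timing works, though it is not a proven optimum.
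5. Compare combined with chelator-only wells at each time, using a beta mixed model that accounts for harvest and correcting for multiple comparisons.
6. If no dose separates the groups, try more chelator where both regrow equally, or less where neither regrows.

A late advantage will not tell you the mechanism. The metal might keep arrested spores alive or merely speed regrowth, and rescue does not establish a metalloprotease target.

Book the elemental analysis after the day 9 comparison. Shortlist each metal whose wells pull ahead, describing a late gap as improved recovery. Drop a metal only if it still shows no advantage after you have adjusted the chelator dose.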